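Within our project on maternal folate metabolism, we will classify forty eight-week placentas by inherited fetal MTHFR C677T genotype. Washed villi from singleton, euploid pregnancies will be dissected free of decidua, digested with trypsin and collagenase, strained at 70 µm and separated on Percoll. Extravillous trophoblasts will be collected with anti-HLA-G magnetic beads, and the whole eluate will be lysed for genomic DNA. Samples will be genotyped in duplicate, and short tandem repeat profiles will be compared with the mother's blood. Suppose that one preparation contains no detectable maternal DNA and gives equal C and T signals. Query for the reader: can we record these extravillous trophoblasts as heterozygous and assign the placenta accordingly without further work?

The main way to get a misleading heterozygous call from early placenta is to mix maternal and fetal DNA. Dissection can leave decidua behind, magnetic beads can carry over unwanted cells, and lysing the whole eluate includes all of them. However, equal C and T signals from a homozygous fetus would require a very large maternal contribution. The mother must share an allele with her fetus, so she could supply the other allele only by being heterozygous. Even a half-maternal preparation would then give about three to one, and your short tandem repeat comparison would readily detect that.

The eluate might also contain villous cytotrophoblasts, stromal cells or fetal macrophages, which that comparison cannot distinguish from extravillous trophoblasts. This would matter for cell-specific expression or methylation. For an inherited genotype it does not, because all these cells descend from the same zygote.

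Extravillous trophoblasts can become polyploid, and placentas can be mosaic, but copying an existing genome does not create a second allele. A new mutation at precisely this base, spread through enough cells to give balanced signals, is a remote possibility. A substantial contribution from another conceptus is also unlikely in a singleton pregnancy, and it would ordinarily leave extra alleles in the repeat profile you already have.

That leaves the assay itself. Allele dropout from scarce DNA generally makes a heterozygote look homozygous, which is the opposite of your result. Duplicate genotyping guards against a sporadic reaction error, and enough foreign genomic DNA to supply half the signal should also show as a mixed profile. Nothing you describe points to either problem.

Yes, record the preparation as heterozygous and classify the placenta as fetal MTHFR 677CT. You can be highly confident in that assignment, and no further work is needed.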